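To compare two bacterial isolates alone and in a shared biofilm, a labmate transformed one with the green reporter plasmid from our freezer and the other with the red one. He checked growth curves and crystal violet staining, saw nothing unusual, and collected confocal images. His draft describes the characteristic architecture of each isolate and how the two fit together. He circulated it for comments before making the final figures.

The draft cannot yet attribute those architectures to the isolates, because each was seen with just one plasmid. An mCherry construct can make one Streptococcus mutans isolate aggregate and have no such effect on a second. How often this happens is unknown, but his bulk checks could miss it entirely.

He should complete the set of two isolates in two colors, then grow all four strains and both parents separately in at least three experiments. Using a shared, spectrally separate counterstain, plus labeled dextran where glucan matters, he should image five or more fields each. Strains that reliably differ from their parent in overall form, coverage, aggregate size or thickness, beyond replicate noise, must be discarded.

Colors should be assigned only afterward. Four passes call for both reciprocal mixtures, a failure excludes every mixture containing that strain, and having no usable pair calls for another construct. He can then compare height and volume per area between 1:1 mixtures and matching monocultures seeded at the same total density, and examine overlap from above and from the side.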